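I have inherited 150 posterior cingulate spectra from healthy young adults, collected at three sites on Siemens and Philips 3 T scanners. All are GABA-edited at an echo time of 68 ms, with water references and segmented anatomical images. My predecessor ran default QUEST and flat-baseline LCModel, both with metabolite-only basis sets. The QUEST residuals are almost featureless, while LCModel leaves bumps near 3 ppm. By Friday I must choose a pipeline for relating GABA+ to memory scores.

Most people would take the smaller residual and move on. Before I do, I need to ask where the unmodelled signal went. About half of the 3.0 ppm peak is macromolecular, and there is an unexplained neighbour at 3.2 ppm, usually strongest on Siemens. Neither is in the basis. QUEST may have stretched GABA across both, which would flatten the residual while blurring the individual differences I need. LCModel's bumps may just be signal that it declined to call GABA.

My first and most important job is therefore to plot the mean data, separate components, baseline and residual for each vendor. A GABA curve reaching over 3.2 ppm probably overestimates, and a baseline rising under 3.0 ppm probably causes underestimation. If I run out of time, I will take the existing fit that does neither, bumps and all.

Better still, I will refit with a Gaussian at 3.0 ppm, 14 Hz wide at half maximum and scaled to two protons, and report its sum with GABA. I will keep the baseline stiff and redraw the plots, because the Gaussian can spread too. I expect only a modest gain.

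Next comes an outside check. Grey matter holds more GABA than white, so good estimates should rise with grey matter fraction. I will use water-referenced values without tissue correction. For each pipeline, I will multiply each site's values by the global median divided by that site's median. Then I will exclude bivariate outliers and calculate Spearman's correlation with grey matter fraction. Resampling participants and recomputing the difference between pipelines will show whether one is clearly weaker and should be dropped.

Even 60 people leave a correlation uncertain by about ±0.25, so my 150 will not resolve small differences. The correlation is also only a proxy for accuracy. If our tissue fractions barely vary, the component plots will decide.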